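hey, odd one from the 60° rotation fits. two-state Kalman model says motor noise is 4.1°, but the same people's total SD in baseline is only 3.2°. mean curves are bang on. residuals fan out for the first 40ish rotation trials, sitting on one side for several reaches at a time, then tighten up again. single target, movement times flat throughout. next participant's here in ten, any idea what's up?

Probably extra planning noise early on, which seems to grow with the fast state. At 60° that likely includes aiming: people hold a guess for a few reaches, then switch. A constant-noise model absorbs that into motor noise, while it averages out in the mean curve.

Run your next participant unchanged, and save reaction times, since re-aiming shows there even with flat movement times. Afterwards, ask how they aimed.

Later, add κ²·(fast state)² to the fast process variance, fit κ, and see whether motor noise falls to about 3.2° or less. Compare AIC, but also track lag-one autocovariance of residuals from the noise-free curve in 21-trial windows, averaged across people. Extra planning noise persists and raises it, while extra motor noise provokes corrections and lowers it.

If residuals lean the same way across people, suspect the learning curve's shape instead. Failing that, give the first 40 rotation trials their own process noise, or estimate motor noise from baseline alone.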